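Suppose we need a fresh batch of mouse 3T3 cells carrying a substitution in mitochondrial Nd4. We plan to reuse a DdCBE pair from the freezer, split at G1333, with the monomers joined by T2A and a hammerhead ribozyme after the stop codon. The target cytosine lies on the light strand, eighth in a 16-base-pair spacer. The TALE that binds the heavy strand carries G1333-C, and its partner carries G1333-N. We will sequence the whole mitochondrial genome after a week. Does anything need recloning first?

Start from how an edited read arises. Two TALEs bind opposite strands, their deaminase halves reassemble over the spacer, and the enzyme converts a cytosine. Since the halves differ, there are two distinct ways to build the pair. In 3T3 cells, a roughly central cytosine edits better when G1333-C rides on the TALE bound to the other strand. Building it the other way round lowers the edited fraction and can make a good site look poor.

The assignment therefore follows in three steps. Position eight of sixteen is central, so the preference applies. The cytosine is on the light strand, so the opposite strand is the heavy one. G1333-C thus belongs on the heavy-strand TALE, which is where this construct already has it. A swap would only lose editing.

Edited reads elsewhere in the genome arise largely from high editor expression. T2A and the ribozyme together bring those to background, for a two- to threefold sacrifice at the target, and both are present too. Transfect the pair as it is and sequence after a week.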